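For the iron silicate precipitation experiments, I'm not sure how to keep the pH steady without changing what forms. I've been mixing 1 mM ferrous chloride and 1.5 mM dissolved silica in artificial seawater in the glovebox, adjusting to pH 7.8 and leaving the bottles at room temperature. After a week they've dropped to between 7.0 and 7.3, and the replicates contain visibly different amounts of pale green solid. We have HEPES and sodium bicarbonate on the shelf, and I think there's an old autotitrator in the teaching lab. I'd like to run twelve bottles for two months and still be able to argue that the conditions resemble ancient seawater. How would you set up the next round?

I'd use bicarbonate with a controlled CO2 headspace, since that pair buffered ancient seawater. Iron silicate precipitation releases acid, which probably explains your drift, though oxygen leaks also lower pH.

1. Start with about 10 mM bicarbonate under 0.5 to 1% CO2 in nitrogen. Equilibrate and fine-tune to pH 7.8, then run a one-week pilot.
2. Check siderite and calcium carbonate saturation in PHREEQC. Both may be supersaturated, so if the pilot produces carbonates, reduce bicarbonate and CO2 together.
3. Prepare one batch, let the silica equilibrate for a day and add iron last while stirring. Avoid strong base afterwards, since local pH spikes cause uneven precipitation.
4. Use butyl-stoppered serum bottles, half full and kept dark. Run six with bicarbonate, three with 10 to 20 mM HEPES instead, and three silica-free bicarbonate controls.
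5. Measure pH, dissolved iron and silica daily at first, then weekly. Reflush the headspace when pH falls by 0.1, since accumulated CO2 pulls it down.

Matching solids in both buffers, checked by XRD or TEM with minimal air exposure, would be good evidence that the buffer isn't determining the product. If carbonates persist, make HEPES the main series.

The autotitrator handles only one vessel, so save it for a short run without added buffer.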